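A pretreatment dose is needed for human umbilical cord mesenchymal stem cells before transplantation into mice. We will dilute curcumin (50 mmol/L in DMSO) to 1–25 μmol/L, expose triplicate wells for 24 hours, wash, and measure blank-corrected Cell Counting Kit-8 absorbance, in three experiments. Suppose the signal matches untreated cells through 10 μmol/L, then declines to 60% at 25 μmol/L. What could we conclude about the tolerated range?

Let's list what differs between a treated well and an untreated one, apart from curcumin's action on the cells. First we have DMSO, which rises with dose and so doesn't cancel against untreated cells. Going from 50 mmol/L to 25 μmol/L is a 2,000-fold dilution, giving 0.05% DMSO, and at 10 μmol/L we have 0.02%. These cells generally tolerate 0.1% for a day, and a 40% loss would probably need a percent or more. We are at least roughly twentyfold short of that, so the solvent is not a credible explanation, and a matched vehicle well would simply document it.

Next, curcumin is yellow and absorbs near the 450 nm reading, and it might also reduce some of the reagent. A cell-free blank wouldn't cancel any compound retained by cells. But we wash before adding the reagent, which removes most of it. Even if we generously suppose that a tenth remains at 10 μmol/L, we get roughly 0.01 absorbance units against a typical signal near one. That is too little to conceal meaningful toxicity, and added colour would raise the reading, so it cannot explain the decline.

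Finally, we are measuring total dehydrogenase activity, which reflects both cell number and metabolism. The fall to 60% could mean death, slower division or reduced activity per cell. That limits how we describe the effect, but any of those is a reason to avoid the dose in cells meant for transplantation.

So we can conclude that curcumin is tolerated through 10 μmol/L for 24 hours by this assay, while 25 μmol/L reduces the viable-cell signal by about 40%. The decline begins somewhere between those concentrations. We can reasonably take 10 μmol/L forward as the highest dose shown to be tolerated, with its benefit to be tested in the transplantation experiment.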